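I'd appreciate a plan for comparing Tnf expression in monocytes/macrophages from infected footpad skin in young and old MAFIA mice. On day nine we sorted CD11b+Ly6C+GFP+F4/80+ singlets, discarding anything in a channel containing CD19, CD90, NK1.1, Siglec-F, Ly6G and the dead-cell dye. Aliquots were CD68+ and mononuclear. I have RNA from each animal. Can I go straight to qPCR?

Yes, you can. Identity becomes doubtful when it rests only on Csf1r-GFP, F4/80, CD68, morphology and late sampling, because Ly6G+ cells that are probably unrelated to monocytes can satisfy all five. Your sort discarded Ly6G+ events and selected Ly6C+ cells, so the monocyte/macrophage label is reasonable.

Reverse-transcribe equal RNA amounts and run Tnf with validated reference genes, including no-template and no-reverse-transcriptase controls. Subtract the mean reference Ct from the Tnf Ct, then compare these values between ages, treating each mouse as one replicate.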